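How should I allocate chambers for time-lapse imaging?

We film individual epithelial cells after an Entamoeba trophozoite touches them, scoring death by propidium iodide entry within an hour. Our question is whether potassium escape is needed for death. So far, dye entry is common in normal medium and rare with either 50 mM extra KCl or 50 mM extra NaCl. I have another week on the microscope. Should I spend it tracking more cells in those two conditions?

Spend the week on lower concentrations. NaCl can suppress most amoebic killing at your dose, and a microscope faces the same floor as a bulk assay. More tracks would only refine a comparison made where the salts barely differ.

Assign chambers to 0, 1.6, 3.1, 6.3, 12.5, 25 and 50 mM added cation, using KCl, NaCl, choline chloride and potassium sulfate. The sulfate needs half the molarity. Introduce salts just before the amoebae, and film parasite-free partners to subtract background death and exclude harmful doses.

Scale the one-hour death fraction to the zero-addition chamber, then fit a sigmoid with a free lower plateau to obtain each half-inhibitory concentration. Base uncertainty on independent sessions, because cells sharing a chamber are not independent. You are looking for control curves shifted reliably to the right of two similar potassium curves.

Record contact frequency too, since the amoebae share the bath. Even a clear shift needs a host-only intervention, such as channel knockdown, before you attribute it to the epithelial cell.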